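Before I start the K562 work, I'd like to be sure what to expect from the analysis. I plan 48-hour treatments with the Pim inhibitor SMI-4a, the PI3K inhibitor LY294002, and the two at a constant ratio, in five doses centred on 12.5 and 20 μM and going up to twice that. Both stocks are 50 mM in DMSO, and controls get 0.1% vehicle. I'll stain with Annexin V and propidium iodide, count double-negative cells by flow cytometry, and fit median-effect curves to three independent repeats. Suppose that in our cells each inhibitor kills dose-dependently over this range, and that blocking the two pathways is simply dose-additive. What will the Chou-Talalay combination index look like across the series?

At a given level of killing, the combination index is d1/Dx1 + d2/Dx2, where each d is a drug's dose in the mixture and each Dx is the dose needed to give that effect alone. Dose additivity means that this sum equals one, so a systematic departure would need some other difference between the mixture and the single agents.

Solvent is one such difference. The top combination contains 25 μM SMI-4a and 40 μM LY294002, which from 50 mM stocks gives 0.05% plus 0.08%, or 0.13% DMSO, against 0.1% in controls. The central combination contains 0.065%. The mismatch does not strictly cancel, but mimicking synergy would require DMSO to contribute appreciable killing, and K562 cells generally tolerate these levels well for 48 hours. Topping up every well to 0.13% is tidy but should not change the result.

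Background death also needs the right treatment. If it were counted as drug effect, it would distort the low-dose end of all three curves and would not cancel from the index. The vehicle control deals with this when the fraction affected is calculated as one minus treated viability divided by vehicle viability, using the same double-negative measure throughout.

Finally, the median-effect transformation magnifies errors near zero or complete killing, and unequal single-drug slopes can make a straight-line fit to the mixture slightly imperfect. With dose-dependent killing across the range, these should cause modest deviations, mainly at the ends.

The index should therefore lie close to 1 across the series, roughly 0.8–1.2 where killing is well measured, with more scatter at the extremes and no substantial trend towards synergy. The mixture will kill more than either component at its own dose, as additivity predicts. The standard two-term formula should be used, because the older mutually nonexclusive version adds a product term that would raise an additive result to as much as 1.25.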